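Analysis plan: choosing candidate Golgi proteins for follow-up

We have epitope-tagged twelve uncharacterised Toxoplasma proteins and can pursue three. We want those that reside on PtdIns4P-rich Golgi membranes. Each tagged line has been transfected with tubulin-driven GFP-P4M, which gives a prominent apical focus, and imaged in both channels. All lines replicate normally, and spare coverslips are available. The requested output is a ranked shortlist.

The usual approach ranks candidates by overlap with the P4M focus, but strongly expressed P4M can create that focus. It is usually a post-Golgi cluster of small vesicles holding dense granule cargo, even in parasites that grow well. Such a ranking could reward trapped proteins and reject Golgi residents.

1. We will first establish whether cargo is disturbed, since the ranking depends on it. We will stain GRA3 in probe-free, probe-expressing and non-binding P4M K568A parasites. Using only that channel, we will score granules as dispersed, clustered or absent in at least 50 vacuoles per condition in each of three replicates.

2. We will repeat the imaging and scoring with a single copy of the weaker binder GOLPH3. For both probes, we will bin cells by total fluorescence and retain only bins whose granules match probe-free parasites.

3. We will co-stain the trans-Golgi marker TgSORTLR and calculate Pearson correlations. High probe overlap with GRA3 and low overlap with TgSORTLR will flag a suspect focus.

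4. We will analyse dividing cells separately, because P4M moves to the Golgi as division starts while the cargo cluster remains.

5. We will confirm disturbance by measuring GRA3 secretion at fixed imaging settings. With I as mean intensity and A as area, the secreted fraction is [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. Affected cells should lose about half. If doubt remains, electron microscopy can distinguish clustered vesicles of roughly 150 nm from normal granules of roughly 250 nm.

6. Any stable probe line will carry an auxin degron and be cloned with the probe suppressed.

We will rank candidates by overlap with probe-positive, TgSORTLR-positive membranes in the retained bins, then verify each finalist's position without the probe. We will not infer relative lipid pool sizes from these images.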